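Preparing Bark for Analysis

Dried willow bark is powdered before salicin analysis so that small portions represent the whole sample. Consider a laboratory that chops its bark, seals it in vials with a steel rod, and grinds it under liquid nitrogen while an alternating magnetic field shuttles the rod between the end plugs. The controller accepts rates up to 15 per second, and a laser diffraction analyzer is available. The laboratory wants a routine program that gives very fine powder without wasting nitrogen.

Establish the impactor rate first. It is tempting to choose the maximum and grind until the powder is fine enough, but this assumes that every blow is equally effective. In a magnetic mill, size can fall as the rate rises and then climb again, leaving the fastest setting with particles around twice as large as the best one. Additional grinding cannot be relied on to remove this penalty, and very long runs may coarsen the product. Incomplete strokes and clumping of fines are plausible but unverified explanations.

1. Fix the vial type and sample mass at those intended for routine work.

2. Program 5 minutes of precooling and four 3-minute grinding periods separated by 1-minute rests. Run the first portion at 10 per second.

3. Grind fresh portions at 8, 12 and 15 on the same schedule. This comparison matters most. Use small increments around the best setting, since the minimum can be sharp.

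4. Measure each powder and calculate the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the fraction of volume in the class of diameter dᵢ. Prefer the lowest value, and check that D90, the 90th-percentile diameter, does not reveal a heavy coarse tail.

5. Hold that rate and compare four periods of 1, 2, 3, 4 and 5 minutes each. Select the shortest schedule beyond which size stops improving appreciably.

6. Verify the selected rate and those on either side with independently milled portions. Remeasuring one powder does not test the repeatability of milling.

Roasting can make dried tissue grind finer, but it alters composition and is unsuitable for this assay.

These starting values rest on limited experience with dried root, so the optimum for bark must be measured. Compare rates again after any change of material, load or vial. The settings do not apply to ball or rotor mills.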